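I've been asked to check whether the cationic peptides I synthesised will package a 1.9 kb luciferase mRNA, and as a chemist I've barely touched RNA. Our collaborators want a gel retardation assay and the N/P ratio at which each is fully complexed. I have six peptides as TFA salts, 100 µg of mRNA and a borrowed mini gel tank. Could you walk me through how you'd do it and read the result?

Mix a fixed amount of mRNA with increasing peptide, and find the lowest N/P at which the free RNA band disappears. Use gloves and RNase-free water, tubes and tips, aliquot the RNA at -80 °C, and clean the tank with RNase remover.

- Use 200 ng RNA per lane, which is about 0.6 nmol phosphate. For N, count lysines, arginines and any free N-terminus, and state how you treated histidine. Include 114 Da of TFA per basic site when weighing.
- Prepare N/P ratios of 0, 0.5, 1, 1.5, 2, 3, 5 and 10. Add 5 µl peptide to 5 µl RNA, both in 10 mM HEPES pH 7.4, mix promptly and leave for 20 minutes at room temperature.
- Add glycerol to 5%. Avoid heating and loading dyes containing SDS or formamide, which disrupt complexes.
- Run a 1% agarose gel in TAE at 80 V for 35 minutes, towards the positive electrode, then stain with SYBR Gold.

RNA alone should give one main band, and a downward smear means degradation. Partial complexes trail upwards, while full complexes stay in the well or vanish because they exclude dye. To confirm that vanished RNA is intact, release it from a duplicate with about 10 µg heparin.

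Repeat twice with finer steps around each endpoint, extending to 20 if needed. The gel shows binding, so add dynamic light scattering if they want particle sizes.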